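A tool meant to reach every cell usually misses some, and overlooking them distorts conclusions about the whole population.

In mouse interneurons, the genetic switch Htr3A-Cre is used to delete an NMDA receptor gene. For unknown reasons, many cells marked as targets keep their receptor currents, so averaging all marked cells weakens the deletion's apparent effect.

When mast cells receive a plasmid by electric pulse, some take up none but go on secreting. Measuring a whole well therefore understates what the introduced gene does. In both cases, intended coverage exceeds actual coverage.

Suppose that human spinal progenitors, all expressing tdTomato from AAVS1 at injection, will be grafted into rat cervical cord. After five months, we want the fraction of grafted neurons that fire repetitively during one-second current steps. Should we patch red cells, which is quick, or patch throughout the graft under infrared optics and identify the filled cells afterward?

This plan also offers a tool whose reach at measurement is unknown.

| Case | Cells missed | Consequence |
|---|---|---|
| Deletion | Those keeping receptors | They dilute the sample |
| Plasmid | Those without DNA | They dilute the sample |
| Graft | Any that lose fluorescence | They never enter the sample |

Because of that difference, enriching for strong expression, which helps with mast cells, could make matters worse here.

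In cortical grafts, human progenitors can silence even an AAVS1 reporter as they become neurons. Fluorescent targeting may then miss mature cells and understate firing and connectivity. For spinal grafts this is a suspicion, which the second approach can test. Patch regardless of colour, note native brightness, and fill with a contrasting dye. Confirm human neurons with STEM121 and MAP2, then compare firing among bright, dim and dark cells.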